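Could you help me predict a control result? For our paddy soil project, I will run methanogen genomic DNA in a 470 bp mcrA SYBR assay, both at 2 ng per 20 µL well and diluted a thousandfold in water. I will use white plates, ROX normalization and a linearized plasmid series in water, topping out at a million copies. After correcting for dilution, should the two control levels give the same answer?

They may well not. Diluting in plain solvent removes the background along with the thing you are counting. If the background influences the reaction, the diluted material changes its behaviour, and a calibration fits only the samples that resemble the calibrator.

Your strong control has 0.1 ng/µL of DNA. The weak one has 0.0001 ng/µL, which puts it alongside the plasmids. Long SYBR targets often amplify less efficiently down there, possibly through losses to the tube wall. I would therefore expect the weak control to land nearer the truth and the strong one to read high, however tidy the standard curve. You could mistake that for a pipetting error and go on to overcount your soils.

To close the gap, supplement the master mix itself with 0.05 ng/µL of DNA that your primers cannot bind. Adding it only to the plasmid diluent would leave the weak control mismatched. Because the benefit depends on the mix, derive an efficiency from each amplification trace. Both controls should match the standards in efficiency and give similar corrected counts.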